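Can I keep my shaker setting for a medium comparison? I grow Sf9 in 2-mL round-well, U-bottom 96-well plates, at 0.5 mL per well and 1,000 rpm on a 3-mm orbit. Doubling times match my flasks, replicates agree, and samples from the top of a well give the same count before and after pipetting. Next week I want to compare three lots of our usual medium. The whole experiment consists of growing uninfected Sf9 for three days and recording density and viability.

Your wells will contain only uninfected Sf9, the very cells you have already checked, so stay at 1,000 rpm. That speed becomes a problem in these plates with Hi5 or with Sf9 swollen by baculovirus. Those larger cells sink faster and need about 1,200 rpm on a 3-mm orbit, even during virus amplification. Your experiment involves neither, and your counts show that the cells remain suspended. Seed replicate wells for each lot at equal density, include your current lot as a reference, and compare growth and viability as planned.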